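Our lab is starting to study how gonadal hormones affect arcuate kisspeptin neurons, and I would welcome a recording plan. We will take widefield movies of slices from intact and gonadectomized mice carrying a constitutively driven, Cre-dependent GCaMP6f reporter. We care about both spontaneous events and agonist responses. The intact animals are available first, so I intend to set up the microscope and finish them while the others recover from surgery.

Change the schedule so that you can try your strongest stimulus on both kinds of tissue before committing to any settings. Removing the gonads can raise resting fluorescence in these cells severalfold. Your promoter does not prevent this, and it can happen without more frequent events or detectably more indicator. A microscope tuned on intact slices may therefore saturate when the second group is stimulated. The direction is more certain than the size, which your trial slices will reveal.

Look for an illumination level that keeps gonadectomized peaks on scale and intact events above noise. Should none exist, lock gain and exposure and use the light source to equalize baseline histograms. Begin with 90% of pixels below roughly 30% of the camera's range. Measure the power for each slice, because (fluorescence − camera offset)/(power × exposure) approximates the brightness that equalizing hides.

Then interleave the groups, watching for clipping and unequal bleaching. Divide fluorescence changes by each cell's resting value and scale event thresholds to its noise, bearing in mind that higher baselines reduce normalized amplitudes.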